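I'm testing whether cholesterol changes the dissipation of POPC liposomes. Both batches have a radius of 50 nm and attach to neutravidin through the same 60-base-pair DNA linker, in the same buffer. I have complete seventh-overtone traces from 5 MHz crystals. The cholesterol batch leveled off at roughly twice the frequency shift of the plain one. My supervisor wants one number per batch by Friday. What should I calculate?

A quick ΔD/|Δf| would make the cholesterol batch look about 10% less dissipative merely because twice as much bound. Extrapolating to zero keeps most of that error, because for tethered liposomes the ratio keeps climbing as coverage falls.

Give your supervisor a from ΔD = a|Δf|^0.85. Set both baselines to zero just before liposome binding, discard the noisy start, and bin by |Δf|. Average ln ΔD − 0.85 ln |Δf|, then exponentiate. Make sure both log-log slopes are close to 0.85. If they differ, quote each batch's ΔD at one common frequency shift.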